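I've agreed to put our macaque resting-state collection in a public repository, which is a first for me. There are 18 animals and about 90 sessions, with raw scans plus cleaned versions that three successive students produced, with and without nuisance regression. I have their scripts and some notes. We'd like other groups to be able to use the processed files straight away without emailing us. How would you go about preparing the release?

I'd release the raw scans in BIDS format, plus one processed set regenerated with a single pipeline. Three students' versions probably differ in ways that users could mistake for biology, and rerunning 90 sessions is usually easier than documenting those differences.

1. Settle the repository, permissions and licence. PRIME-DE is the natural home for reaching macaque researchers, while OpenNeuro suits an unrestricted CC0 release.
2. Convert the raw data and run the BIDS validator. Check orientation and left and right carefully, as sphinx positioning often leaves headers wrong.
3. Tabulate species, sex, age, weight, coil, implants and any contrast agent. For each session, give awake or anaesthetised state, with drugs and doses, since these strongly affect connectivity.
4. Compare the students' scripts, choose the best, and freeze it in a container. If none runs cleanly, AFNI's @animal_warper and afni_proc.py are well established for macaques.
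5. Provide two versions in a standard space such as NMT v2. One should be motion corrected and aligned only, and the other denoised and ready to analyse. Include masks, transforms, confounds, censoring files and atlas time series.
6. Give each file a JSON sidecar stating the steps in order, regressors, filter band, smoothing and software versions. Say explicitly whether global signal was removed, so nobody cleans the data twice.
7. Check those labels against the files, since a step can silently fail to run and users will take your word for it. For each session, compute the maximum absolute difference between versions with and without regression. Zero means the option changed nothing. Anything labelled band-passed should show a clear drop in power above the upper cutoff.
8. Inspect every registration and publish motion, temporal SNR and a quality flag for each run, keeping poor runs but labelling them.
9. Write a README covering which files to use, known problems, ethics approval and citation, and archive the code with a DOI.

If reprocessing isn't feasible, publish the raw data first and add derivatives later. Older versions that support published papers belong in separate, labelled derivative folders. Give them the same label checks, and ideally rerun one session to confirm that the script matches the files.

Before uploading, ask an outside colleague to make a seed map using only the download. Whatever they have to ask you belongs in the README.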